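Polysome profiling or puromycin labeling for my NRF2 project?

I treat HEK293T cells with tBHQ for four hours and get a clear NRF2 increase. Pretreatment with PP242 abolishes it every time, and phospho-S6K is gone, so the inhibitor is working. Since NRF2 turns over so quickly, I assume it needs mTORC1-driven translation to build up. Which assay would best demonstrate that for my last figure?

Best answer: Try Torin1 before investing in either. PP242 can abolish NRF2 induction in this line even though other ways of shutting down mTOR leave it standing. Both assays could show lower translation without telling you which PP242 target accounts for your NRF2 result. Neither a short half-life nor a blank phospho-S6K lane makes that connection, and an off-target effect would also happen every time.

Plate five pairs of wells: vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM), and medium lacking serum and amino acids. Give one well in each pair your usual tBHQ treatment. Keep their oxygen conditions identical, as low oxygen can itself blunt the response.

Probe for phospho-4E-BP1 as well as phospho-S6K and NRF2. Include phospho-AKT Ser473 if you intend to discuss mTORC2. The crucial part is titrating PP242 and Torin1 to comparable marker suppression, so that two different chemicals are doing the same job on mTOR. Rapamycin cannot stand in here, because much 4E-BP1 phosphorylation and acute mTORC2 activity survive it.

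Normalize NRF2 to loading and take the plus-tBHQ value minus the minus-tBHQ value for each pair. Using independent repeats, test those differences against the vehicle difference.

If PP242 stands alone, call the block probably off-target. If Torin1 blocks too, mTOR is a reasonable candidate to confirm genetically. For now, you can write, "PP242 prevented NRF2 induction, possibly independently of mTOR."

After that, look for the affected step by giving 2 μM MLN4924 or 10 μM MG-132 for three to four hours, with and without PP242. If NRF2 piles up normally, reduced synthesis is unlikely. If it does not, you still have not identified the target.

Be aware that support for the discrepancy is slim, no alternative target is established, and other labs get mixed results. You need to see how it goes with tBHQ in your hands.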